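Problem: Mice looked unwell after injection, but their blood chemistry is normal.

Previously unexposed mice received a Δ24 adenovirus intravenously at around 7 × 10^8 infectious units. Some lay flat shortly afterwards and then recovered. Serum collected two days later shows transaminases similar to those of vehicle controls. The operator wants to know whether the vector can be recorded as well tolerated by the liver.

**Repeat in naive mice, collecting blood from all groups at about 12 hours as well as at 48–72 hours.** An early enzyme rise accompanies capsid-associated death of liver macrophages (Kupffer cells) and can vanish within two days. Retain the later collection, which detects potentially severe injury linked to viral gene expression. Neither result alone clears a vector.

Request ALT, AST and LDH, since ALT may not distinguish vectors early on. Treat LDH as a nonspecific clue to Kupffer cell death, confirmed where possible by 12-hour flow cytometry. At each time, compare with vehicle using one-way ANOVA and Dunnett's test.

Check the particle count too, because the infectious titre can conceal a heavy capsid load. Score lethargy, prostration and bluish extremities at 10–30 minutes, and follow weight and condition for three days with humane endpoints already agreed.

The early-only pattern has limited support, from BALB/c mice, and reports of late injury conflict. Verify the timing for your vector, dose and strain with a vehicle-controlled pilot at 6, 12, 24, 48 and 72 hours.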